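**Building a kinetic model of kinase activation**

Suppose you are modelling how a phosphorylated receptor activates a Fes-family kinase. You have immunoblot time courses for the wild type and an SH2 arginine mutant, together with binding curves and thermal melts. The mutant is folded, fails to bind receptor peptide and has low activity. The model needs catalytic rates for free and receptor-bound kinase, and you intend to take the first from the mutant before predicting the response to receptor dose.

The most consequential assumption is that the mutant behaves like unoccupied wild type. In this family, the SH2 domain supports catalysis by contacting the kinase domain. A pocket substitution may perturb that contact without unfolding anything. The model would then underestimate basal activity and exaggerate activation by the receptor. Examine the assumption before fitting.

1. Identify the interdomain residues in a structure or model of the active enzyme.
2. Produce both SH2 domains with ¹⁵N labelling. Measure their ¹H-¹⁵N HSQC spectra in the absence of ligand, at equal pH, salt, temperature and concentration. Use ¹³C/¹⁵N samples to obtain any missing backbone assignments.
3. For every residue, compute Δδ = √[ΔδH² + (0.14 × ΔδN)²], with both differences in ppm. Estimate background from the peaks that scarcely move. Note shifts about two standard deviations above it and any vanished peaks.
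4. Display these residues on the structure. This is the deciding step. Changes restricted to the pocket support using the mutant as a proxy for free kinase. Changes reaching the interface make that parameter unreliable.
5. If the interface is affected, examine other pocket substitutions in the same way, or measure purified wild-type activity with and without saturating phosphopeptide.
6. Establish whether the contact matters by adding a bulky residue or reversing a charge on its SH2 side, since kinase-side changes may harm catalysis directly. Adjacent charges may need reversing together. Verify normal ligand affinity, then assay activity.
7. For a suspected salt bridge, reverse the partner charge too. Recovery strongly supports a functional contact and argues against simple misfolding.

Interface shifts are a warning only, because amides also sense nearby charge and an isolated domain cannot report contact strength. The effect is not known to be general and must be checked for each mutant. If doubt remains, let binding account for anything from none to all of the activity difference, and present the resulting range of dose predictions.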